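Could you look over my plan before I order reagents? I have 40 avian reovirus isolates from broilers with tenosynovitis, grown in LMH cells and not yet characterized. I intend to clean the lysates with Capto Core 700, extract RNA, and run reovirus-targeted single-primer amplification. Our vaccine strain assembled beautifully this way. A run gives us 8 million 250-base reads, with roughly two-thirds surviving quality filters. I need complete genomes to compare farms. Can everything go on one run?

Add chicken rRNA depletion before reverse transcription, and budget for two runs until you have pilot data.

As written, your preparation will probably leave field isolates at 1–5% viral reads. The resin captures only molecules below about 700 kDa, so large host RNAs likely stay with the virions, and the amplification copies host material too. A culture-adapted vaccine strain can do far better, possibly because of higher titer, so it is a poor guide. Depletion usually lifts field isolates above 50%.

Here is what I would do.

1. Give each clarified lysate two rounds of resin, and extract RNA from the unbound fraction.
2. Hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs. Digest with RNase H, destroy the probes with DNase I, and clean up on beads. You can skip Benzonase, which adds little here.
3. Make cDNA, run your single-primer amplification, and build libraries.
4. Work out the raw reads for each isolate as 200 × 23,500 / (usable read length × fraction passing × viral fraction). This targets 200× on average, which should put about 30× on every segment. You need roughly 1.4 million reads at 2% viral, 280,000 at 10%, or 56,000 at 50%.
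5. Assume 10% for now, because your isolates are uncharacterized. Twenty per run gives each 400,000 reads, with slack for uneven pooling.
6. Sequence a few field libraries shallowly first, and map them to chicken and reovirus. My figures rest on limited evidence and isolates vary widely. If yours come out near 50%, all 40 will fit on one run.
7. Remove host reads, assemble de novo, and look for ten segments totaling about 23.5 kb. Check coverage segment by segment. An oversized assembly with divergent, well-covered copies of a segment suggests mixed strains, which may call for plaque purification or deeper sequencing.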